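When does a disappointing result say more about the medium than about the cells? Retinal pigment cells raise their nitric oxide signal under red light if their buffer contains pyruvate. Leave out the fuel when changing to clear buffer, and they appear indifferent to light.

Pichia yeast grown in diluted salts can appear unable to make a secreted protein, which is actually being degraded. Dilution also cuts the ammonium reserve, possibly starving the cells into releasing proteases. In each, a technical adjustment is also a nutritional one.

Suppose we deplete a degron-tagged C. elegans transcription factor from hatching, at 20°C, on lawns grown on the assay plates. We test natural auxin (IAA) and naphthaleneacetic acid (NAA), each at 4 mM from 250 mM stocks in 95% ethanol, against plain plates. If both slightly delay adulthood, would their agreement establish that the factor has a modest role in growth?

Both treatments alter the medium that provides the food. Where a procedure reduces supplies, the resulting weakness is readily read as biology, and two procedures sharing that flaw will agree.

- The adjustment, clear buffer or diluted salts above, is here auxin in ethanol.
- The supply at risk, pyruvate or ammonium above, is here E. coli.
- The misreading, unresponsive cells or poor expression above, is here a growth function that may not exist.

Agreement therefore proves little. At 4 mM, NAA from ethanol is no escape from IAA's poor lawns, since both support less growth than NAA's potassium salt, K-NAA, in water. This rests on limited, qualitative evidence and has no known cause, so there is no single nutrient to add back.

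Handle form and solvent as experimental variables. Compare identically seeded lawns on plain, 1.52% ethanol and auxin plates, including K-NAA with and without matched ethanol. Where they differ, feed equal amounts of concentrated bacteria. Nor is "modest" secure, since depleting a target can cause arrest on IAA and none on K-NAA, though neither is best throughout. Pilot both on developmental timing, with solvent and untagged controls.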